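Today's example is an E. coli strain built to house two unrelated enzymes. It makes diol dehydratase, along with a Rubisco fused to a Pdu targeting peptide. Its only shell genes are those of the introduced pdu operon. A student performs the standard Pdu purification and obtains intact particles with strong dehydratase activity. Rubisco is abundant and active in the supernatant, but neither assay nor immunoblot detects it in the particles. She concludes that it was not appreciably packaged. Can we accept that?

Recall when a single preparation misleads us. If a cell builds both α-carboxysomes and Pdu compartments, the procedure for one type can leave the other behind, however alike they look. An enzyme missing from the product might then be sitting inside particles that went down the sink. For such cells, we would divide the culture, run each purification, and measure both activities in each product.

Now look at this strain's genes. All its shell proteins come from the pdu operon. Making Rubisco does not give it carboxysomes, so there is no second compartment family for a carboxysome procedure to recover. The Pdu purification is the appropriate one, and the intact, active particles tell us that it worked.

We therefore read her fractions in the ordinary way. She has located the Rubisco in the supernatant, and the blot argues against inactive enzyme hiding in the particles. Her conclusion stands, within the detection limits of her assays. She can go on to adjust the targeting fusion and test the next version with the same single purification.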